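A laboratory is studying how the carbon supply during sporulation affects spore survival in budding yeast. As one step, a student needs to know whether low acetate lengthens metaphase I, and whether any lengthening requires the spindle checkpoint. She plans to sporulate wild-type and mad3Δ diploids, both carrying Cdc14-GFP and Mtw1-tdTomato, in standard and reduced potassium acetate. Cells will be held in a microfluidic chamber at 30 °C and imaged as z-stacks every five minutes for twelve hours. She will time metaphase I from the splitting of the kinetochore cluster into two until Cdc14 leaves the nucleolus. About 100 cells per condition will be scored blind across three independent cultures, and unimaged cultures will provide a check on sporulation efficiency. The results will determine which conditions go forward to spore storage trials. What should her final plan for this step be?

The timing method suits the question. Kinetochore splitting and Cdc14 release bracket metaphase I in each cell, so late entry into meiosis in low acetate will not be mistaken for a longer metaphase. Five-minute frames are coarse for a stage lasting tens of minutes, but rounding should largely average out over 100 cells. Twelve hours could exclude the slowest cells, although a serious loss would be evident as unfinished divisions in the movies.

Light damage could itself delay division, and poorly fed cells may be more sensitive. However, all groups carry the same tags and receive the same exposure, and the unimaged cultures should reveal gross harm. Deleting MAD3 may shorten metaphase I even in standard medium, but the design allows for this because each strain has its own baseline. Checkpoint dependence would appear as a smaller acetate effect in the mutant than in the wild type.

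The media are less well matched than the strains. Potassium acetate is the main solute in sporulation medium, about 100 mM in a 1% recipe, so reducing it also removes much of the potassium and osmotic strength. Both can affect cell volume and internal pH, and a resulting delay could be reproducible, and even require Mad3, without being caused by carbon shortage. Acetate remains the likelier cause of any delay, but neither blinding nor replication could establish that, and the storage trials would inherit the ambiguity. Replacing the missing salt requires no extra imaging.

The student should therefore run the experiment as designed, with potassium chloride added to the reduced-acetate medium to replace the omitted potassium mole for mole, including in the unimaged cultures. Conditions can then be chosen by comparing the lengthening in the two strains across the three independent cultures, and the same recipes should go forward to the storage trials.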